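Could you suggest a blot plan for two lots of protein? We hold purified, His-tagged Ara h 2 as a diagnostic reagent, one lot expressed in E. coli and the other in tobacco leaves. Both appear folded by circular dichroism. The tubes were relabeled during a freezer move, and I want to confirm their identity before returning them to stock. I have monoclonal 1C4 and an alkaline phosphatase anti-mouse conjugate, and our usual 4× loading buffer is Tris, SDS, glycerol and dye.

Your usual buffer will do. The time to worry with 1C4 is when a lane holds natural Ara h 2 from roasted peanuts, which can be invisible to it unless reduced. Both of your lots are folded recombinants, and 1C4 recognizes the bacterial and plant products with or without reductant. You can go ahead with an ordinary blot.

1. Mix three volumes of each lot with one volume of your 4× buffer. If you need a fresh batch, use 200 mM Tris at pH 6.8, 4% SDS, 40% glycerol and a trace of bromophenol blue.
2. Heat the tubes at 95 °C for 10 minutes.
3. Load 2 µg per lane on two identical gels suited to small proteins, each with a size ladder. Include an unrelated protein as a negative control.
4. Stain the first gel with Coomassie to check loading and purity.
5. Transfer the second to nitrocellulose, block it, and incubate with 1C4 at 1:1,000.
6. Wash, apply your conjugate at 1:5,000, wash again, and develop with BCIP/NBT. Rinse in water once the bands are clear.

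Look for a signal that lines up with the main stained band in each lot. Natural Ara h 2 runs at roughly 16–18 kDa, and tagged versions should sit a little higher. A band there, with a clean negative control, supports the identity on the label. Read it as a qualitative answer and measure concentration separately.

If a lot gives no signal, troubleshoot in the normal order. Check that protein was loaded, that it transferred, and that the detection reagents are active, and then consider a mix-up during the move. The lack of DTT would be an unlikely explanation for these samples, so there is no need to add a reduced series. Once both lots show the expected band, record the conditions and return them to stock.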